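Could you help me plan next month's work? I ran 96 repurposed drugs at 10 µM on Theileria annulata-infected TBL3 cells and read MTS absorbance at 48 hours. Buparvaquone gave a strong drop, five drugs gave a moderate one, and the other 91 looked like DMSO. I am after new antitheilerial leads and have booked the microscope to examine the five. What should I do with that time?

Image all 96. Your best lead could be among the 91, since host cells can proliferate for days after losing roughly as much parasite as buparvaquone removes. The five might simply poison leukocytes.

Repeat the exposure with DMSO and buparvaquone (50 ng/mL), then stain with DAPI and anti-H3K18me1. Average parasite nuclei per cell over at least 50 cells per condition, in three experiments. Rank drugs by 1 − (treated average / DMSO average), accepting reductions beyond three control standard deviations regardless of MTS signal. Check hits that also deplete host cells for toxicity in uninfected BL3.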